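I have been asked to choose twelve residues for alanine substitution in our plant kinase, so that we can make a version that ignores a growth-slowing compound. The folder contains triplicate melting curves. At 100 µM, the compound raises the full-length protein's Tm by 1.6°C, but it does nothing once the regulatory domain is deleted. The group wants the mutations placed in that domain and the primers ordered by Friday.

First I need to melt both constructs with 100 µM CHAPS, alongside compound, vehicle and a known ligand, all in matched buffer and DMSO. My residue list assumes there is a pocket, yet even a detergent can give a 1–2°C shift that leaves with a domain, probably by clinging to exposed hydrophobic surface. I could spend months mutating a site that does not exist.

I will subtract each construct's vehicle Tm and compare the patterns across replicates. Detergents can push Tm down as well as up, and experience differs between labs, so I must measure the direction and size on our kinase. A match would leave the site unproven, although the compound might still inhibit.

Whatever happens, I also need saturation. I will request surface plasmon resonance with twofold dilutions from 200 µM, if solubility allows, and look for a plateau no higher than the immobilized protein response times the compound-to-protein molecular weight ratio. The primers can wait until binding levels off with plausible stoichiometry and the construct comparison agrees.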